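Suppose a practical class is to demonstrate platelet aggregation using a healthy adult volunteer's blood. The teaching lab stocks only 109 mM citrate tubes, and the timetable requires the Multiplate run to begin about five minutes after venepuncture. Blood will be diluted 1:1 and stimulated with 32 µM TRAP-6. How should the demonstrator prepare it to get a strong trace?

The natural first choice is saline with 3 mM CaCl₂, replacing calcium that citrate binds. Call its 30-minute response R. Plain saline then gives about R − 20 units, and it already gives that at five minutes. The calcium response at five minutes, for reasons still unclear, is only about 0.7R, which puts it roughly 20 units below saline. Calcium therefore helps if you can wait 30 to 120 minutes. With neither that time nor hirudin tubes available, use plain 154 mM NaCl and interpret the trace against a separate five-minute saline range.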